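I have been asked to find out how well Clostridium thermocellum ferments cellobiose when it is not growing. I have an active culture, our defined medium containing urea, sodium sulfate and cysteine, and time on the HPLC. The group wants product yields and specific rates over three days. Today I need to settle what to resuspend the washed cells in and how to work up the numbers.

I could drop the urea, but fermentation would stall after about a day with roughly half the sugar left, possibly because glycolytic enzymes need ammonium. So I will keep urea and limit sulfur, omitting sodium sulfate and cutting cysteine tenfold to 0.01 g/L. The cells should double about once, and my clock starts when the OD levels off. My yields and sugar-use rates will rest on fermented cellobiose, meaning moles consumed minus half the moles of glucose released. Rates decline with time, especially at 55 °C, so I will report each interval separately.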